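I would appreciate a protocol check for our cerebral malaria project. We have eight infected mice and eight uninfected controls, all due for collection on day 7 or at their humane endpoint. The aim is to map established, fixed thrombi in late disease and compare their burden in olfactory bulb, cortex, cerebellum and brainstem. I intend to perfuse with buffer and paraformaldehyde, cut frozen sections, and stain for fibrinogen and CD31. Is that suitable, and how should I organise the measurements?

Use the perfusion protocol you have planned. Flushing becomes a problem when the aim is to date the first coagulation, because early coagula move or adhere weakly and are probably lost with the blood. You are mapping fixed thrombi in late disease, and these stay lodged. Perfusion will also clear the plasma fibrinogen that would otherwise obscure them.

1. Collect controls alongside infected mice, and record the collection day and clinical state of every animal.
2. Under deep terminal anaesthesia, perfuse through the heart with phosphate-buffered saline, followed by 4% paraformaldehyde. Keep the volumes and flow rate the same throughout.
3. Remove each brain, taking care to keep the olfactory bulbs and brainstem. Post-fix overnight in the cold, transfer to 30% sucrose until the tissue sinks, and freeze.
4. Cut sections of one thickness at predetermined levels through all four regions.
5. Stain for fibrinogen and CD31, with infected and control tissue in every batch. Include a section without primary antibodies to check background.
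6. Code the slides and choose fields systematically using the CD31 channel, so that conspicuous clots do not steer your sampling. Hold the imaging settings constant.
7. Set thresholds from the corresponding regions of the perfused controls. Divide the fibrinogen-positive area inside vessels by total vessel area, which allows for regional differences in vascular density. Record staining outside vessels separately, since it may reflect leakage.
8. Average the fields to obtain one value per region per mouse. Compare infected animals with controls, using an analysis that recognises that the four regions come from the same animal.

Present the result as the regional burden of established thrombi in late disease, and show each mouse as a separate point. Your existing groups and preparation are appropriate for that question.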